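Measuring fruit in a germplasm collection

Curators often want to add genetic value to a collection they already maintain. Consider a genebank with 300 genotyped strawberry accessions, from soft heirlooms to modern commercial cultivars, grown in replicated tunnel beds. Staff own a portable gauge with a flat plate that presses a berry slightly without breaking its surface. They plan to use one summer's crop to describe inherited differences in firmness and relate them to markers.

A gauge seems the natural choice because it is objective and continuous. Yet pressing an intact berry can capture far less genetic signal than having trained people judge its skin and flesh separately. One untested explanation is that compression mixes both tissues with fruit size and turgor. Some loci also strengthen one tissue while weakening the other. Build the survey around two hand scores, and make the gauge earn its place.

Begin with a joint training session. Assessors learn to grade skin with a thumb rub, from 1 (very fragile) to 9 (very strong), and flesh with a gentle squeeze, from 1 (very soft) to 9 (very firm). Sample ripe primary or secondary fruit on the day it is picked, aiming for three berries per plot in five replicates. Apply the gauge first, since handling softens fruit. Write down both grades, the assessor and the date for each berry.

Next, model each trait as genotype + picking date + assessor + error. Genotype is fixed, while date and assessor are random. Check the random terms and block by likelihood ratio tests, as date can absorb block differences. Use the adjusted accession means, weighted by replication, in later analyses. For plot values, put plot in place of genotype.

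The deciding step is the comparison. Compute heritability as H² = Vg/(Vg + Ve/r), from genotypic variance Vg, residual variance Ve and r replicates. Then train a genomic model on a random 80% of accessions, correlate its predictions with the remaining means, and repeat about 100 times. Retain both grades unless the gauge matches them on both measures, however well the methods correlate. Where many loci contribute, prefer genomic prediction to individual markers.

This local check matters because the supporting evidence is narrow. Fingers may struggle among uniformly firm accessions, and more fruit or steadier temperatures might help the gauge. Destructive penetrometers are a separate case and deserve testing when fruit can be spared.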